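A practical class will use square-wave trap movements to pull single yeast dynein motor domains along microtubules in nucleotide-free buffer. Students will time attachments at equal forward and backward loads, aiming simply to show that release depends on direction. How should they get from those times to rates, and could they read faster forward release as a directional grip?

At constant force, a bond with release rate k survives for time t with probability exp(−kt). For N releases over total loaded time T, the likelihood is k^N exp(−kT), which peaks at k = N/T.

Interpreting such rates needs care when asymmetry appears under jumps but goes undetected under slow ramps, as with the non-cross-linked mouse stalk fusion. This class uses the nucleotide-free yeast motor domain, whose asymmetry is known to survive ramps. Calculate N/T for each direction and read faster forward release as a directional grip.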